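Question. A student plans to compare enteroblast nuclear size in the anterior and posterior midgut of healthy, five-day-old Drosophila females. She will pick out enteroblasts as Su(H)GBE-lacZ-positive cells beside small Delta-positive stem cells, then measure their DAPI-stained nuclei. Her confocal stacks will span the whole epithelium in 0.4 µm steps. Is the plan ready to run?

Model answer. Optical sections that graze a nucleus could understate its size, but her finely spaced stacks capture each nucleus whole.

She also divides cells into positive and negative with one test of fixed sensitivity. Such tests lump weak responders with nonresponders, which misleads whenever a blank is taken to mean no activity. In the midgut, Su(H)GBE-lacZ leaves stem cells blank despite their low Notch activity. Measuring that activity would require E(spl)mβ-lacZ, with Notch RNAi to confirm the faint signal.

This student, however, uses the reporter only to identify enteroblasts, a job for which it is well established. Their Notch activity is strong, and dark stem cells make them easier to distinguish. She draws no conclusion about signalling in unlabelled cells, so she should run the plan as written, with Su(H)GBE-lacZ.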